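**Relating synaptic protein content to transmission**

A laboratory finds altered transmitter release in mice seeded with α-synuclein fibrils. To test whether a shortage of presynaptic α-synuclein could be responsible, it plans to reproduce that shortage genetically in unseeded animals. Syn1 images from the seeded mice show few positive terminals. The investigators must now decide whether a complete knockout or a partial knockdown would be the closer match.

Confirm the depletion with a C-terminal antibody before choosing the model. Aggregation may obscure the Syn1 epitope at residues 91–99, making partial loss resemble absence. Stain adjacent series with one antibody each, measure background-subtracted intensity in marker-defined terminals, and calculate 100 × (1 − seeded mean / control mean) from animal averages. If both signals decline moderately and most terminals remain C-terminally positive, choose partial knockdown, guided by the two intensity estimates. Evidence for masking is limited, so no standard correction replaces this check. Matching the soluble pool specifically also requires biochemical fractionation.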